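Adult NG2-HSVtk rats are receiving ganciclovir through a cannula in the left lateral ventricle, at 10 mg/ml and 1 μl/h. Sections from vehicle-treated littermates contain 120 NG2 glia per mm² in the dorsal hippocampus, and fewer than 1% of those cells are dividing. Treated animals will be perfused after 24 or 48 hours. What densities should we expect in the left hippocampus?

NG2 glia divide when their neighbors die, so each count reflects a division rate that the treatment itself has changed.

Write survival as S(t) = exp(−∫k dt), where k is the death rate. Ganciclovir mainly kills dividing HSVtk cells, so holding k at a resting value would leave most cells alive. However, each death prompts replacement divisions while drug is still arriving. Those cells die and recruit others, raising k. This feedback appears fast enough to reach virtually everyone within two days, so even an intermediate estimate leaves far too many survivors.

The daily dose is 10 × 1 × 24 = 240 μg. At that dose, take S as roughly 0.15 after one day and below 0.01 after two. Multiplying by 120 predicts about 18 cells per mm² at 24 hours, with wide scatter, and about one or fewer at 48 hours.

The mechanism is inferred, and results differ between laboratories. Check the prediction by counting NG2/Olig2 double-positive cells in each hemisphere, and give BrdU during infusion to test recruitment.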